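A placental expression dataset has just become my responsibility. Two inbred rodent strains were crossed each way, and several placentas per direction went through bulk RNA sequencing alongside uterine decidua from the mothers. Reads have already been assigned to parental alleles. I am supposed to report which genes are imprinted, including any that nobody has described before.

What else would follow the mother in both crosses? Her own cells would. They cannot manufacture paternal bias, so my doubts belong with the maternal calls.

The arithmetic comes first. I will set aside the X, since rodent trophoblast normally favors the maternal copy. Each remaining gene gets a score equal to strain A's read proportion with an A mother minus its proportion with an A father. Dividing expression in matched decidua by expression in placenta gives r. Among genes that should be biallelic, the slope of score against r estimates contamination, c, and I subtract c × r everywhere.

A call needs significance, replication and an absolute score of at least 0.4. Anything with r over 3 goes, as does any novel blood-enriched gene. Novel maternal genes face a second round with my worst-case c and a threshold of 0.7.

It would be tempting to stop there, but I have assumed that the stowaway cells are typical decidua. They are actually the sliver pressed against invading trophoblast. A gene peculiar to that sliver could have an ordinary r while most of its placental reads come from the mother. Centering the genome on 50:50 would do almost nothing to it, and more replicates would simply reproduce the error.

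So I will see whether my new genes resemble validated ones, which include both parental directions and often neighbor parent-specific methylation. An overwhelmingly maternal set without such marks is a warning, although methylation-independent imprinting exists.

Then I need in situ or spatial single-cell evidence for each candidate. If bordering maternal cells express it, I cannot interpret its ratio, and expression in trophoblast as well changes nothing. Confirmation takes allele counts from trophoblast cultures, genotyped fetal cells or embryos carried by genetically distinct recipients. Pending that, I will exclude the gene and state that either interface cells or imprinting could explain it.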